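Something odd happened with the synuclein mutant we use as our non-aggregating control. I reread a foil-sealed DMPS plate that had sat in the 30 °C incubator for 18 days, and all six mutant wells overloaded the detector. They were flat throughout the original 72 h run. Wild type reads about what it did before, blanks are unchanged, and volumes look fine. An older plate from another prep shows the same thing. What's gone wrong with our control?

Probably nothing has gone wrong technically, and your mutant simply aggregates slowly. On DMPS, slow variants such as G51D can stay flat for a week or more, then become tens of times brighter than wild type, enough to overload the detector. Six wells and a second prep, with stable blanks, volumes and wild type, point to a real lag longer than 72 h. The huge signal could mean a fibril form that binds more ThT or makes it brighter. It could also mean greater conversion, since wild type on DMPS often plateaus with plenty of monomer left.

Keep both plates and reread at lower gain, with wild type below 1% of the detector range. Then pellet some mutant and wild-type material, compare supernatants and pellets by SDS-PAGE, and look at both by EM. Similar amounts pelleted would suggest brighter fibrils, while much less soluble mutant would suggest greater conversion. Look for smaller bands too, because proteolysis or microbial growth over 18 days could produce aggregation-prone fragments. If you see them, confirm by intact mass and repeat with sterile-filtered protein and 0.02% azide.

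Next, follow fresh mutant for at least 400 h with and without DMPS, reading daily at the lower gain, to establish the lag in your conditions and whether lipid is required. Allow for 600 h, since a plateau can give way to another rise. Sample spare wells for circular dichroism and EM at the start and every 200 h, because structure can change while ThT is flat.

Your 72 h comparisons still stand, provided you describe the control as ThT-negative over that period. For longer runs, try lipid-free wild type as the negative control. If the mutant is intact and fibrillar, it deserves following up as a result.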